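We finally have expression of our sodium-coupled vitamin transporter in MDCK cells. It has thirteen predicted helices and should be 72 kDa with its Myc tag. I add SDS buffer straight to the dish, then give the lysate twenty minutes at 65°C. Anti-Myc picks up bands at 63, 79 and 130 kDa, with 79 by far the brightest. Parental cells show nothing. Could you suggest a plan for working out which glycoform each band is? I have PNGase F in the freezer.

Save the enzyme until you know which band is monomeric, because glycosylated aggregates can shift too. My candidate is 63 kDa, as multipass proteins can run below prediction with their sugars attached. SDS lysis and even moderate heat can make an aggregate the brightest band, only about a quarter above the monomer. Aggregates need not be exact multiples, so both 79 and 130 are suspect.

Divide one harvest and treat half as usual. Freeze-thaw the rest with protease inhibitors, then sediment membranes for 30 minutes at 100,000 g and 4°C. Keep them overnight at 4°C in buffered saline with inhibitors and 1% dodecyl maltoside. Recentrifuge, and give the supernatant a night in reducing SDS buffer at room temperature.

Compare the halves on one gel. Upper bands that replace 63 in the heated half are probably aggregates, and should also grow when mild extract sits at 37°C for up to 2.5 hours. A band unaffected by preparation may be genuine. Afterwards, digest gentle extract denatured at 37°C, including a no-enzyme tube to reveal aggregation during incubation.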